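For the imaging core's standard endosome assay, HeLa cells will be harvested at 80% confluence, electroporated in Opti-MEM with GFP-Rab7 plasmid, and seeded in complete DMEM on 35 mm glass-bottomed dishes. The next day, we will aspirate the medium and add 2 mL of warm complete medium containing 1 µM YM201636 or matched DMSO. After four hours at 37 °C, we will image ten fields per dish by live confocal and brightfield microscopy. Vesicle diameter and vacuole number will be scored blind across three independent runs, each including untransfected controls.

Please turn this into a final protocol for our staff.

Four hours in 1 µM YM201636 should inhibit PIKfyve well enough to produce obvious vacuoles in HeLa cells, many rimmed with GFP-Rab7. Their size may vary between runs, but serum is unlikely to abolish the response at this dose, and complete medium avoids adding starvation as a second treatment.

Strong Rab7 overexpression can enlarge or cluster late endosomes by itself. However, the transfected DMSO dishes share that effect, and the untransfected controls show by brightfield whether vacuolation depends on the plasmid. Electroporation stress should largely subside overnight, with most dead cells removed at the medium change. The drug's effect is reversible, which would matter if dishes were rinsed into imaging buffer, but the plan contains no washout. Ten fields should involve little light exposure, and blind scoring across independent runs addresses observer bias. None of these risks seems to justify an extra step.

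The protocol can go to staff as it stands. Harvest HeLa cells at 80% confluence, electroporate with GFP-Rab7 plasmid in Opti-MEM using the core's usual settings, and seed in complete DMEM on 35 mm glass-bottomed dishes, preparing untransfected dishes alongside. The next day, aspirate the medium and add 2 mL of warm complete medium containing 1 µM YM201636 or matched DMSO. Incubate for four hours at 37 °C in the CO₂ incubator. Image the live cells in their treatment medium, collecting confocal and brightfield images of ten fields per dish with the same settings throughout. Code the files and score vesicle diameter and vacuoles per cell blind. Complete three independent runs, and compare treatments using each run as one replicate.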